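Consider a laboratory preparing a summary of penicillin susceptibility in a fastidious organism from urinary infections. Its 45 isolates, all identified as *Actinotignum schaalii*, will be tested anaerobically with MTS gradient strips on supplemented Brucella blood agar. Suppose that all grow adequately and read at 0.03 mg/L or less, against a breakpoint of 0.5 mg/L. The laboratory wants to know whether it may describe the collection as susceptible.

The identity of the organism determines how much weight a strip result can bear. Across a mixture of rare, fastidious anaerobes and *Capnocytophaga*, strips miss about half of the penicillin resistance found by agar dilution. A survey of that kind should have its strip-susceptible isolates retested before resistance is called uncommon.

The gap is not uniform across genera, however. This collection consists entirely of *A. schaalii* with very low readings, and strips and agar dilution agree in calling such isolates susceptible. Retesting them would add considerable labor with no expected change in category, so the ordinary procedure is appropriate.

1. Start from fresh, pure cultures, and prepare each suspension at the density specified in the strip instructions for anaerobes.
2. Spread it evenly over the supplemented Brucella blood agar. Let the surface dry, and apply the strip without trapping air beneath it.
3. Set up the usual reference strain in the same run.
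4. Incubate anaerobically at 35 °C for the specified time, usually about 48 hours. Make sure that the lawn is readable and that the reference strain falls within its accepted range.
5. Read the minimum inhibitory concentration where the edge of the inhibition ellipse meets the scale. Round a value between standard doubling dilutions up to the next one.
6. Compare each value with the 0.5 mg/L breakpoint. A reading of 0.03 mg/L lies about four doubling dilutions below it.
7. Report the species, the number tested, the range of values and the proportion susceptible with its usual confidence interval. Name the strip, medium and breakpoint.

The statement should be confined to this species, since it says nothing about other fastidious organisms that the laboratory holds. Given the supposed readings, the laboratory should report all 45 isolates as penicillin susceptible by gradient strip, without further testing.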